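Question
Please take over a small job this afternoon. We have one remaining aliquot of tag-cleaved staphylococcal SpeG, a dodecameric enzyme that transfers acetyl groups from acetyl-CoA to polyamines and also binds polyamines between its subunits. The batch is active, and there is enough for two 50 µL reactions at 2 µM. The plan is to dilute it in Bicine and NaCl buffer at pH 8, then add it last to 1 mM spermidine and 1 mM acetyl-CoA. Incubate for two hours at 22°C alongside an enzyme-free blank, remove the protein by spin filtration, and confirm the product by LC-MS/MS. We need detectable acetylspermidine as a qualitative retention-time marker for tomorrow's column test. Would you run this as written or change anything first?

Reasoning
With only one aliquot left, what matters is whether anything could leave you without detectable product tomorrow. Each reaction contains 50 nmol of each substrate, and even 1% conversion gives 10 µM acetylspermidine, normally ample for LC-MS/MS. Taking 2 µM as the subunit concentration, that requires just five turnovers per subunit in two hours.

The polyamine sites between subunits could conceivably trap substrate or product, which would then be lost on the filter. However, micromolar sites cannot appreciably deplete millimolar spermidine, and they would retain much of the product only if the enzyme barely worked. Binding there might also alter activity or assembly, making the order of addition matter. But the batch is active, the enzyme meets abundant spermidine immediately, and a lag that would spoil an initial rate should matter little at a two-hour endpoint. I see no reason for a preincubation.

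The chemistry also looks comfortable. Acetyl-CoA hydrolyses slowly at pH 8 and 22°C, so it should last long enough. Some may acetylate spermidine without the enzyme, but your blank will show that, and it would not make the product less useful as a marker. Extensive double acetylation is unlikely to exhaust the monoacetylated product with only one equivalent of donor.

Bicine and salt will pass through the filter and could suppress ionisation, but the expected yield leaves room for ordinary dilution, and your planned LC-MS/MS confirmation tests detectability directly. From what I know of SpeG enzymes, either end of spermidine may be acetylated, so you could get both N1 and N8 products. That would matter for an isomer-specific standard, whereas you have asked only for a qualitative acetylspermidine marker.

None of these possibilities justifies altering the procedure, and I think it is very likely to give you enough product. I would run it as written this afternoon.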